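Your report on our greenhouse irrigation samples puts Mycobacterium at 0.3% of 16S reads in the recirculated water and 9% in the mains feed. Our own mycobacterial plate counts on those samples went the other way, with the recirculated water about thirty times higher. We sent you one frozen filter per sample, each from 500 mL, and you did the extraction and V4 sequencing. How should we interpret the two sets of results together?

Both results can be right, because sequencing gives the mycobacterial share of the community, while plates give culturable numbers per volume. A thirtyfold smaller share and a thirtyfold higher count would fit if the recirculated water held roughly 900 times more bacteria overall. That is plausible, since nutrient-rich irrigation water supports heavy growth, whereas disinfected mains water carries few bacteria and favours chlorine-tolerant mycobacteria. Your recirculated water may well have more mycobacteria per litre, but with so much background, other organisms can survive decontamination and inflate the count, especially on antibiotic-free agar.

Unless your colonies are already confirmed, acid-fast stain at least ten per sample, picking each type in proportion to its abundance. Identify the positives and scale each count by its own confirmed fraction.

Alongside that, the most useful check is total 16S and Mycobacterium qPCR on any remaining extract, expressed per litre, with a tenfold dilution to reveal inhibition. This shows which water holds more mycobacterial DNA, though it cannot tell you what grew on your plates.

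Mains counts may also run low because chlorine-injured cells culture poorly. The mains reads should be compared with an extraction blank too, as contaminants matter most at low biomass.

Treat both percentages as approximate, since mycobacteria resist lysis and carry only one or two 16S copies. V4 rarely resolves their species, so use hsp65 or rpoB on isolates if health risk is the concern. Next time, send replicate filters and a field blank, use 1 to 2 L for mains water, and request a cell spike-in before extraction.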